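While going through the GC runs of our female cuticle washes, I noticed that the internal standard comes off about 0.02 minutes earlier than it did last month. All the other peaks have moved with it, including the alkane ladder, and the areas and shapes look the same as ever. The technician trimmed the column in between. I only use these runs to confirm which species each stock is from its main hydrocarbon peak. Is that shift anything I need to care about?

No, that is just what you would expect after a column trim. A slightly shorter column makes everything elute a little earlier, and 0.02 minutes is only about a second. Because the ladder moved too, your retention indices should be essentially unchanged, and your species calls stand.

Note the trim in your records and keep comparing against a ladder run since then. If your software names peaks using narrow retention windows, update the expected times so that successive trims don't push a peak outside its window.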